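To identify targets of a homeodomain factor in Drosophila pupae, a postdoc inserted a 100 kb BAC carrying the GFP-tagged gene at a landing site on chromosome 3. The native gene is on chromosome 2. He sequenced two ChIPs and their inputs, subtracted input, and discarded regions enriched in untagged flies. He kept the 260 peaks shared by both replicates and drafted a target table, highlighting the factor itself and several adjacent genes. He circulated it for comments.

Input subtraction, an untagged control and replicate agreement are the standard safeguards, but all three can pass false peaks across a BAC's source interval. The transgene's reads align to chromosome 2, wherever it landed. Multiplying copy number by c turns the subtracted background into c × (ChIP − input). That increase is absent from untagged flies and present in both replicates.

He should locate the clone's ends and compare the number of enclosed peaks with 260 × clone length / mappable genome size, and with adjacent 100 kb windows. The essential revision is to take out every enclosed peak, including those at the factor's gene. After finding the motif in the other peaks, he can bring back individual sites with independent support, such as a strong match close to a distinct summit. He should test random windows of the same width within the interval to see how easily matches arise.

This precaution rests on little evidence and may sacrifice real sites, so he should confirm that the excluded peaks are comparatively motif-poor. He can then rebuild the table, stating the interval and which peaks were removed or restored.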